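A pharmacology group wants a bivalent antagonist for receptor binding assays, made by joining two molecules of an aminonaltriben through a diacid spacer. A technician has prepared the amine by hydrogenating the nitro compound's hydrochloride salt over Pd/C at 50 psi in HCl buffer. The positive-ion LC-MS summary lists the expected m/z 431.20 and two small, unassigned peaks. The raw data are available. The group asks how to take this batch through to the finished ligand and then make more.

Screen the crude for a monochlorinated amine, and remove any that you find before adding the spacer.

Question 1. Why is the expected mass insufficient to justify coupling?

It shows that the target is present without showing what else could react. Minor peaks are easily dismissed as over-reduction, particularly because Pd/C and hydrogen often strip chlorine from aromatic rings. Yet a phenolic morphinan reduced in HCl can gain chlorine. The resulting amine could attach at either end of the spacer, so a small impurity could affect roughly twice that fraction of the bivalent molecules. The evidence is qualitative and comes from one naltrindole derivative, so this batch needs its own check.

Question 2. How should the small peaks be assigned?

Add 33.96 to 431.20 and extract m/z 465.16 in positive mode. Look for 467.16 at the same retention time and about one-third the height. This pair should normally elute apart from the desired amine. Negative mode can mislead, because the target's chloride adduct also gives 465/467. Next, search for over-reduced material at 433.21, hydroxylamine at 447.19 and precursor at 461.17, and estimate the levels from the UV trace.

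If the chlorine's location matters, isolate the byproduct for proton NMR. Substitution at C-1 or C-2, the probable but unproven site, should leave a one-proton singlet in place of the two phenol-ring protons near 6.6–6.7 ppm. Rely on the integral, since the original two can overlap as a singlet.

Question 3. How should the group proceed with this batch and the next?

They should purify the present amine as needed, confirm by LC-MS that no chlorinated component remains, and then couple it. For resupply, they should replace the HCl buffer with an acetic acid system. They should also convert the precursor to its free base first, because the hydrochloride would bring chloride back into the reaction.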